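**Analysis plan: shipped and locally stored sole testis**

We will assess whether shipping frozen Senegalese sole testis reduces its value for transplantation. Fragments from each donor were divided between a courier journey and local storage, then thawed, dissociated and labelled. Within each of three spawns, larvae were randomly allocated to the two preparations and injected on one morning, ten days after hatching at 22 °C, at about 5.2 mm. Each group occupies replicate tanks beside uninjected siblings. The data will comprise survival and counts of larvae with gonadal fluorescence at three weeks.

Both preparations went into larvae of the same stage, at the age and size when metamorphosis begins. Stage can distort a transplant comparison when one group receives cells much earlier or later, because missing that point can more than halve incorporation. Very young hosts could then make sound cells look damaged. Here the recipients were matched and suitably timed, so the ordinary comparison applies without any adjustment for stage.

A scorer unaware of treatment will use uninjected siblings to set the autofluorescence threshold. For each tank, incorporation will be the number of larvae with labelled cells in the gonadal region divided by the number examined. We will average tanks within each treatment and spawn, calculate the shipped minus local difference for each spawn, and report the mean difference with its confidence interval. Survival will be presented separately.

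A clear deficit in the shipped group will be attributed to shipping, although three spawns will give limited precision. Conclusions will cover incorporation only, since fluorescence does not demonstrate donor gamete production.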